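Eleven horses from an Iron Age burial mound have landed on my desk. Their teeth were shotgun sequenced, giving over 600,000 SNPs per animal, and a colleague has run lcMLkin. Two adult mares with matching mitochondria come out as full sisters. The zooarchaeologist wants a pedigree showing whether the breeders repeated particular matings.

A foal gets one copy of every autosome from its dam, so those two share a copy everywhere. Full sisters draw independently from both parents, leaving stretches with zero, one or two shared copies. lcMLkin's k0 reduces the unshared stretches to one number, which can come out high enough to make dam and foal look like sisters despite plentiful SNPs. I don't know how often that happens in horses, so I'll examine every first-degree pair.

I'll sample one allele per site and divide mismatches by overlapping SNPs in 1 Mb windows. Calling the unrelated horses' average b, I'll widen the windows until sqrt(p(1−p)/n), for rate p and n SNPs, is well below 0.25b. Dam and foal should hold near 0.75b, while sisters should also spend long stretches at 0.5b and b.

I also want identical-by-descent segments, which should span nearly everything or about three quarters, respectively. That needs a horse reference panel and a validated caller, since ancIBD was built for humans. I'll inspect runs of homozygosity because close breeding shifts these expectations. Until both checks agree, the mares' generations stay open.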